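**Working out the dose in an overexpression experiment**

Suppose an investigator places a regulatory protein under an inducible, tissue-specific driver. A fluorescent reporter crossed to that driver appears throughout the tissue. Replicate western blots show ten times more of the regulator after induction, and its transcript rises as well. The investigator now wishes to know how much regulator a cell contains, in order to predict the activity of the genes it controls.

A tenfold increase in a lysate could come from all cells rising tenfold or from a few rising much further. Neither RNA measurements nor further blots distinguish these cases, since both pool cells. The reporter is also insufficient, because it maps driver activity, and a different construct may be expressed or degraded unevenly. The deciding measurement is the fraction of cells that accumulate the regulator itself.

First, immunostain the regulator or its tag in induced and control specimens, reproducing the age, inducer dose and interval used for the lysates.

Second, identify cells through an independent nuclear channel, since selecting them by antibody signal would omit the negatives. Quantify each cell above background, at an exposure that saturates none.

Third, examine the intensities. A population that shifts together needs no correction. For any other pattern, derive a threshold from the controls and score the responding fraction, f, animal by animal.

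Fourth, partition the bulk protein ratio, B. If responders average R times baseline and the remainder average r, then B = fR + (1 − f)r, so R = [B − (1 − f)r]/f. For illustration, B = 10, f = 0.3 and r = 1 give R = 31. Cell sizes and starting levels are assumed to be alike. Overlooked weak responders bias R upward, and contaminating unresponsive tissue biases it downward.

Fifth, bootstrap the biological replicates, vary the threshold, and compare R with the imaged brightness, bearing in mind that nuclear signal need not track total protein.

Sixth, predict each population's response separately and take the weighted mean of the outputs. A nonlinear response cannot be recovered from the average dose. Target changes confined to responders will likewise look muted in bulk profiles.

Where staining is impossible, label B a tissue average and explore plausible fractions. Support for this precaution is limited, and neither the cause nor the frequency of such mosaicism is established, so f should be measured for each construct and condition.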